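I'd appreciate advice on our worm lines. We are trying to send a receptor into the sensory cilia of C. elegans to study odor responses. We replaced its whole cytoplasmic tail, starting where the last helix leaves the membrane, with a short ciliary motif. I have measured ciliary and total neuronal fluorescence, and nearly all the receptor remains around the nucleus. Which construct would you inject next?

The usual move is to restore a large piece of tail, but success would not reveal whether you needed the domain or just one residue. Your cut may have eliminated a helix-anchoring lysine or arginine, stranding the receptor in the endoplasmic reticulum despite its motif.

If your map confirms that loss, inject four versions: tailless, tailless with the native basic residue, tailless with the motif, and tailless with both. Compare ciliary fractions per worm. A rise only with both implicates the junction. The precedent is one mammalian receptor, so let these lines decide whether it applies.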